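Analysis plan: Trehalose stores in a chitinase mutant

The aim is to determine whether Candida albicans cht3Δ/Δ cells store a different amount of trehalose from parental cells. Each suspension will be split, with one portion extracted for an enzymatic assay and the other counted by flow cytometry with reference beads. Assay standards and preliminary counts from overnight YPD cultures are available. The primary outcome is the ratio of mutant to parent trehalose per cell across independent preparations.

The preliminary counts will not serve as denominators. The mutant fails to separate in YPD broth, even in stationary phase, so a mean of m cells per particle would inflate trehalose per cell about m-fold. Singlet gating cannot repair this, because the extract still includes the excluded cells.

To prevent clustering, both strains will be cultured on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v) for 24 hours, then restreaked for 14 hours, both at 30°C. Cells will be taken directly into PBS and washed, with no intervening liquid culture.

Because this preparation rests on limited qualitative evidence, each batch will be checked. We will estimate m as cell bodies divided by particles over a few hundred particles, using broth-grown mutant as a positive control. Acceptance requires similar m values and singlet fractions in both strains. Otherwise, cell numbers will come from microscopy.

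Trehalose will then be divided by the number of cells extracted, and strains will be compared within each batch. Conclusions will specify the medium and growth phase and will not be extended to broth.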